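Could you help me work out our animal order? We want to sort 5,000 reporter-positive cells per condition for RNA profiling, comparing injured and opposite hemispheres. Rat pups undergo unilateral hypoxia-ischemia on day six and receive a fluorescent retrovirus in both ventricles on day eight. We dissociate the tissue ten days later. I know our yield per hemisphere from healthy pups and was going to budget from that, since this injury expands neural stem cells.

Budget for a lower injured-side yield. The virus mainly labels dividing progenitors, which the insult depletes, and the expanding stem cells are probably too scarce to compensate.

Pilot your sort at the ten-day harvest and calculate R, the injured yield divided by the contralateral yield. If a contralateral hemisphere supplies Y cells, each injured pool needs about 5,000/(R × Y) pups. An R of one half would double your order. Multiply by the number of independent pools. Evidence for the deficit's size is limited, so order after the pilot.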